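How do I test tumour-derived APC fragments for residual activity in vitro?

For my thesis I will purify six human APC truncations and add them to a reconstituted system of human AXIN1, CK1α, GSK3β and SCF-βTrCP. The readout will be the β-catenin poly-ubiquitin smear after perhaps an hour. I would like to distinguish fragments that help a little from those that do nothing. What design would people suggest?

Best answer: Turn GSK3 partway down in all your reactions. At full kinase activity you get plenty of smear without APC, wild type improves on it only moderately, and a fragment that helps a little looks like one that does nothing. Partial inhibition costs the APC-free reaction more than the APC-containing one, which gives you room to see intermediates.

Before using your fragments, titrate CHIR-99021 on just wild type and no APC, with a vehicle pair. A working recipe is 5 µM inhibitor with 1 µM β-catenin, 150 nM AXIN1-CK1α-GSK3β, 200 nM APC, 100 nM neddylated SCF-βTrCP and 5 mM ATP, plus your usual E1, E2 and ubiquitin. Stop after 30 minutes at 25°C. Wild type should come out around six times the no-APC value when you express the smear as a share of all β-catenin in the lane.

The compound is ATP-competitive, so redo the titration if you alter ATP or kinase. For a true blank, leave out the AXIN1-kinase complex. Unless your vehicle pair is already far apart, put the winning dose in the master mix and run all six.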